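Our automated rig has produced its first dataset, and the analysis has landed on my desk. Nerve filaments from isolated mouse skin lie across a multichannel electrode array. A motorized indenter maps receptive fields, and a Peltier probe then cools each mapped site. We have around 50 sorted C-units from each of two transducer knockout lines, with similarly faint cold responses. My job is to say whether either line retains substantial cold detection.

The Peltier only visits places the indenter has picked, so for all the electronics, this is still a mechanical sample of 50. By the 3/n rule, a class as large as 6% could be absent by chance, even if indentation excites it. If those fibers fire intensely in just one line, I'd underestimate that line and call the two alike.

I'll request an independent cold pass in both lines and wild types. We'll perfuse quickly at 33–35°C so that fibers activating just below skin temperature stand out. With gain set for small spikes, we'll guide a small ice cube slowly above the corium, keeping clear of the tissue, and watch all channels for immediate bursts. Each hit gets single-unit confirmation, rewarming, a controlled ramp and an indentation test.

I'll tally positive filaments against all screened, aiming for 100 or more per line. The indenter sample, tested from that same baseline, stays my sole source for prevalence, and I'll plot the sets separately. A few hits won't establish channel dependence without a blocker experiment.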